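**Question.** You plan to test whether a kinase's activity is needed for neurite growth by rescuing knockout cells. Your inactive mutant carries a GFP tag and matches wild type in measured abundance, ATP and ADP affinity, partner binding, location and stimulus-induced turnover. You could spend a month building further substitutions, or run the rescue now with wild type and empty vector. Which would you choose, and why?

**Model answer.** The inference depends on one variant, and a variant built to lack one property may lack others, exaggerating the need for the first. PKCα D463N illustrates this. Although primed, it binds ATP over 1,000-fold more weakly than wild type, and can lose cellular behaviour that inactive D463H keeps. Findings differ between laboratories, so a mutant's other properties should be checked before its failure is trusted.

That objection requires an additional defect, however, and here the checking is already done. Nucleotide binding, partners, location and regulation are all normal. Further substitutions would be a search for just the kind of mutant already in hand.

I would run the rescue now. If wild type restores neurites and the mutant resembles empty vector, the result supports a requirement for catalysis.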